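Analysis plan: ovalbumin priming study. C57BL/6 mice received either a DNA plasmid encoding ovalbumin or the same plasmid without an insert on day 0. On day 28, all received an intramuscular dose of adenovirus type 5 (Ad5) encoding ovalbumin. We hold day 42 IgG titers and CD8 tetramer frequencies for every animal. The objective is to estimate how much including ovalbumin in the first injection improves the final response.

We will compare the arms directly, reporting differences in mean log titer and CD8 frequency with two-sided 95% confidence intervals.

An empty control can mislead when it is itself Ad5, because earlier Ad5 exposure usually weakens mouse responses to a later Ad5 vaccine and exaggerates the prime's benefit. That effect varies among laboratories, so anyone repeating Ad5 should measure it against a buffer-first arm. Our first injection was plasmid DNA, however, and both arms first encountered Ad5 on day 28. The empty plasmid is the appropriate control, and no additional arm is required.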